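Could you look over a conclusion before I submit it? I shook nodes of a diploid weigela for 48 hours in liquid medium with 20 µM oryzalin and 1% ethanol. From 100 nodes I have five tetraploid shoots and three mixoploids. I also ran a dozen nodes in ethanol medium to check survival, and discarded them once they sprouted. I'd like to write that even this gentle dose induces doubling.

Counts like yours can arise from oryzalin or from the handling itself, since shaking with solvent sometimes doubles axillary shoots. How often is poorly known, and your discarded nodes told you only about survival.

Rerun with equally large drug and ethanol-only groups, matching shaking, timing and transfers. Aim for 60 surviving controls, because finding no polyploids there would cap the background near 5%. Measure ploidy in one shoot per survivor in both groups. Credit oryzalin only with the excess over the control, checked by Fisher's exact test. For now, describe its contribution as undetermined.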